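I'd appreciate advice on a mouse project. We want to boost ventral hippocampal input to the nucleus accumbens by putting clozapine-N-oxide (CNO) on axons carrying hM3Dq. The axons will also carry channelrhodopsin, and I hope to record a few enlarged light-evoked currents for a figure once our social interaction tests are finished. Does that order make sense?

Move the recordings to the front, because those currents might shrink. Terminal hM3Dq can reduce transmission by about a third at rat ventromedial prefrontal inputs to basolateral amygdala in slices. Results are mixed across labs, and your species and pathway differ, so treat this as a reason to check.

Add channelrhodopsin-only mice and interleave their slices with the hM3Dq slices, keeping timing identical. Collect five stable minutes, apply 10 μM CNO, and compare the final five minutes with baseline. Start the social tests only after seeing an increase that the controls lack.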